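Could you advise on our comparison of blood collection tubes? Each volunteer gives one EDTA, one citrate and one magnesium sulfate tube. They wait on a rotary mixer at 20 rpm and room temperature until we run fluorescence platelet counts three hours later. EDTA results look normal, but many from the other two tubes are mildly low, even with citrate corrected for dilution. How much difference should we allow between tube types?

The usual allowance of 10–20% for citrate is too small, because gentle rotation clumps platelets and roughly doubles the three-hour loss. Expect to lose about 30%. Magnesium sulfate, although stable upright, loses a similar amount when rotated, while EDTA barely changes.

Divide your dilution-corrected citrate counts by 0.70 to approximate fresh values. Most mildly low results will probably prove normal. Individuals vary widely, so repeat the comparison with promptly counted tubes, kept upright and inverted only at collection and just before analysis.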